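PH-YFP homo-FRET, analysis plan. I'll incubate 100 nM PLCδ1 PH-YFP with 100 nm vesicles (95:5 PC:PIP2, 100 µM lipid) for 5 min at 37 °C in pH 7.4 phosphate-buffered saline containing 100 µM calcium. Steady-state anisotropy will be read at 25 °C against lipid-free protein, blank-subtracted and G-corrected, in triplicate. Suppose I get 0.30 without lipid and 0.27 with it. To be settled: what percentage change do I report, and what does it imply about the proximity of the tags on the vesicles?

The change is (0.27 − 0.30)/0.30, or −10%. Before assigning it to energy transfer, I should consider whether binding could lower the anisotropy by changing the tag's motion. YFP emits within about 3 ns, while the free fusion protein has a rotational correlation time of roughly 20 ns. Attachment to a 100 nm vesicle slows overall tumbling further, which would leave anisotropy unchanged or raise it. To cause a fall, binding would have to free the bulky YFP barrel to swing much faster than it does in solution, which is unlikely. Restricted motion would, if anything, conceal some transfer.

That leaves homo-FRET, in which excitation passes between differently oriented tags and depolarises the emission. The Förster distance for YFP is about 5 nm, so appreciable transfer requires neighbours at around that separation.

Such distances are plausible here. With about 50 µM lipid in the outer leaflet, complete binding gives one protein per 500 lipids, or roughly 350 nm². Even random placement would give roughly a fifth of the tags a neighbour within 5 nm, so closeness need not mean a specific oligomer.

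I will report a 10% decrease in anisotropy, or 0.03 in absolute terms, with the triplicate error. It indicates that some of the tags on the vesicles lie close enough for homo-FRET, within roughly 5 to 7 nm of one another.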